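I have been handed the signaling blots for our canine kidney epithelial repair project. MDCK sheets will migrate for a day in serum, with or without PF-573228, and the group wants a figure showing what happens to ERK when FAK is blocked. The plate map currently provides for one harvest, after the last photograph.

I need a one-hour harvest too, with vehicle wells at both times, because I cannot assume ERK will fall or merely hold steady. In Caco-2, this drug can raise phospho-ERK well above control from the first hour, with levels still high at 24 hours, despite reduced FAK phosphorylation and migration. Other systems show a drop or no change, so I must measure the direction in MDCK. I will blot both kinases, divide treated phospho/total by vehicle phospho/total and test two-sided. FAK-pY397 will tell me whether the drug worked.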